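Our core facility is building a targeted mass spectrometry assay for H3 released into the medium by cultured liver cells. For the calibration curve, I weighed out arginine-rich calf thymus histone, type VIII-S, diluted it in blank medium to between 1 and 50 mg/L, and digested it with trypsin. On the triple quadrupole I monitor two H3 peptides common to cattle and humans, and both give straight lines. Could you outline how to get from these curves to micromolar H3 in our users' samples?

Reading samples straight off those curves would probably overstate H3 severalfold. You would be counting all the weighed powder as H3, whereas type VIII-S is expected to be mostly H4 and H2 variants. Its name refers only to arginine content, and the core histones tend to stay together during purification. If H3 makes up a fraction f of the mass, every result is too high by 1/f. A hypothetical lot with 20% H3 would give a fivefold error while still producing perfectly straight lines.

Here is how I would proceed.

1. Rebuild the calibration with recombinant or individually purified H3 of known concentration, digested in the same way as the samples. This change matters most. Divide the resulting sample concentrations in mg/L by 15.3 to get µM.
2. Keep the thymus powder, if you like, as a quality control for core histones collectively. Log it as mixed core histones, with its mass concentration and lot number.
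3. Survey that lot by untargeted tryptic LC-MS/MS, since your present method sees only H3. Combine variants into families and count each shared peptide once. A small H3 share is expected and does not mean the trypsin failed.
4. Check the proportions independently, using 15% SDS-PAGE or quantitative immunoblotting alongside purified histones. Trypsin cuts H3 into short pieces that can escape detection, so the survey may underestimate it. A functional test such as fibrin turbidity varies too much to substitute for this check.
5. Assign molarities to the control only once you have its mass fractions. For each histone, multiply its fraction by the total mg/L and divide by its mass in kDa, which is 15.3 for H3, 11.3 for H4 and roughly 14 for H2A or H2B.

The composition I have described comes from just one laboratory, and consistency across suppliers and lots has not been established. Repeat the checks for each new lot and go by your own values.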